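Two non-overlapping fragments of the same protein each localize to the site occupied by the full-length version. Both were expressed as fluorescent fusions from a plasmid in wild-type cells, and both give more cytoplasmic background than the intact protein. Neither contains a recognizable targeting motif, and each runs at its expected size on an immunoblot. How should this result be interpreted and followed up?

The protein may have two independent targeting regions, but I would first suspect that one or both fragments are binding the endogenous full-length protein. In wild-type cells, any fragment that can oligomerize with the native copy can be carried to the right place without targeting information of its own.

The deciding experiment is to express each fragment in a null background, with the full-length fusion as a positive control. If the gene is essential, deplete the protein and image before the site itself deteriorates, using an independent marker to confirm that it is still there. A fragment that becomes diffuse depends on the native protein, directly or through a partner, and a pull-down or two-hybrid assay can test for the association.

If both still localize, each probably makes its own contact with partners or the membrane. Two weak contacts acting together would explain why the intact protein gives less background. The lack of a motif is unsurprising, since many proteins are recruited through folded surfaces. Excess fusion saturating the site also raises background, however, so compare site-to-cytoplasm ratios at matched, near-native expression before inferring weaker binding.

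The remaining concern is aggregation or tag-driven clustering, particularly if the site is a bacterial pole or a centrosome. Your blots argue against cleavage but say nothing about folding. Include the fluorescent protein alone, and check that localization survives at the lowest detectable expression. Recovery after photobleaching would also argue against aggregates.

Before calling a fragment sufficient, use a strictly monomeric tag, such as superfolder GFP with V206K. In bacteria, even mCherry may self-associate enough to replace a lost dimerization domain, which tag-only and point-mutant controls would miss. If the monomeric fusion is diffuse, try dimerizing versions of that GFP (alanine at 206 or, separately, N149Y) at matched expression. If both restore localization and the free tags are diffuse, call the fragment sufficient when dimerized.

Then trim each independently localizing fragment, using a predicted structure to avoid cutting through domains, and look for conserved surface substitutions that abolish targeting. Put these into the full-length protein at the native locus, singly and together, checking stability and function. If each weakens localization and the pair abolishes it, you have good evidence for two cooperating determinants.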